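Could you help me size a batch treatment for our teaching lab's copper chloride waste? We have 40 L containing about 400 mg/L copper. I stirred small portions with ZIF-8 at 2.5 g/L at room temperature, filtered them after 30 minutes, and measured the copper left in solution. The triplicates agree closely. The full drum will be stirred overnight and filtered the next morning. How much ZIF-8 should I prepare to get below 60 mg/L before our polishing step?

Measure overnight uptake before choosing a dose. ZIF-8 can capture copper quickly and then release some, probably because binding is weak and the framework collapses. This can happen with excess sorbent and excellent triplicates.

Under conditions like yours, the plateau may lie 20–25% below the 30-minute uptake. When most of the copper was initially removed, that loss can more than double the residual concentration. Results differ between laboratories, so check it in your own waste.

1. Prepare triplicate vials for 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, and for 6 and 24 hours. Filter each promptly when its time is up.
2. Calculate uptake as q = (C₀ − Cₜ)V/m, using the initial and current copper concentrations, the solution volume and the initial sorbent mass.
3. Plot concentration against time. A minimum followed by a rise beyond replicate scatter indicates release. In that case, do not use a pseudo-second-order fit, which describes only rising uptake.
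4. Take equilibrium uptake from several successive late points that agree within error. Record any peak separately as transient.
5. Compare diffraction patterns of fresh and used powder. Weigh and digest the recovered solid, and analyse the liquid, to balance copper and zinc. If the phase has changed, the plateau belongs to the transformed material.
6. Estimate a trial mass from m = V(C₀ − Ctarget)/q. You must remove at least 13,600 mg, so divide that by the plateau uptake in mg/g. A 20–25% drop means about a quarter to a third more powder than the early reading suggests.
7. Repeat the time course at that dose, because uptake depends on the metal-to-sorbent ratio. Adjust until the late concentration stays below 60 mg/L.

Prepare the full amount only after that confirmation, and assay the drum's filtrate before sending it on.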